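A chemist would naturally expect the rules for DNA strand displacement to hold when one DNA strand displaces another from a strand of peptide nucleic acid, a tight-binding mimic. They overestimate speed about tenfold or more, probably in part because stronger pairs must break. A rule quietly carries along the properties of whatever it was built on.

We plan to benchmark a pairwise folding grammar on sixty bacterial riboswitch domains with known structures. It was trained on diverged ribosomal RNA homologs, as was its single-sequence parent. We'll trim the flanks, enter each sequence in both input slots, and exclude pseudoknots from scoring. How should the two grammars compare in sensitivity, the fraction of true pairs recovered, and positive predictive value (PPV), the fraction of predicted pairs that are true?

You might predict a tie, since a copy adds no information. But we have changed the kind of input while keeping a rule fitted to the old kind, and it will answer as though nothing had changed. Diverged homologs correspond to the all-DNA reactions, and our duplicates to the mimic. What gets carried along is probably a link between conservation and pairing. Duplicates are conserved throughout, so loops would attract false pairs, and we would underrate the grammar.

Expect, tentatively, unchanged sensitivity and lower PPV. The loss can be about 7–10 points for tRNA and 5S rRNA, but riboswitches need their own check. Fold each alone, against itself, and against a homolog of 55–80% identity, scoring only the target. Divide sensitivity by PPV to get predicted pairs per true pair. If self-comparison raises that ratio while sensitivity stays level, the model is overcalling.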